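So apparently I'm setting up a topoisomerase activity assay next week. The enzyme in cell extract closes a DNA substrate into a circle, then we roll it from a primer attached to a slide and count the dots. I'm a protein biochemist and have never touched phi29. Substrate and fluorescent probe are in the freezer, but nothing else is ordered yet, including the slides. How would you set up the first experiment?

I would start with purified enzyme and a short extract dilution series on one slide. I am assuming this is the topoisomerase I dumbbell assay, published as REEAD.

Order NHS-activated slides such as CodeLink, a 5′ amino primer matching your substrate, phi29 with buffer, dNTPs, BSA, recombinant topoisomerase I, a hydrophobic pen, coverslips and antifade. These are reasonable starting conditions:

- Couple 5 to 10 µM primer in sodium phosphate at pH 8.5 in small marked squares, overnight in a chamber humidified with saturated salt. Avoid Tris here because it competes for the surface. Block with 50 mM ethanolamine at pH 9 for 30 minutes at 50 °C, then wash.
- Incubate 100 nM substrate with enzyme or extract for 30 minutes at 37 °C in your topoisomerase buffer. Stop at 95 °C for 5 minutes.
- Add NaCl to about 250 mM, hybridise to the slide for an hour at 37 °C, and wash.
- Amplify with 1 U/µl phi29, 0.25 mM each dNTP and 0.2 mg/ml BSA for an hour at 37 °C, then wash.
- Hybridise 200 nM probe in 2× SSC with 20% formamide for 30 minutes at 37 °C. Wash, rinse in ethanol, dry and mount.

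Run duplicates of purified enzyme, extract neat and diluted 1:10 and 1:100, substrate alone, and extract alone. Include a premade circle carrying the same primer and probe sites, which you can make from a phosphorylated oligo with T4 ligase and a splint. If that gives dots and purified enzyme does not, the problem is circularisation. If neither does, check the slide, phi29 and probe.

Image ten fields per square at about 60× with fixed settings, and choose the dilution giving well separated dots. If even the control dots are faint and spread out, compare amplification with and without 15% PEG 4000. It keeps products bright and round on streptavidin-coated glass, though it may not help on NHS slides.

Phi29 is heat sensitive, so keep it in a cold block, add it last and use buffer with fresh DTT. Keep every incubation humid, since drying creates bright background, and store unused slides desiccated.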